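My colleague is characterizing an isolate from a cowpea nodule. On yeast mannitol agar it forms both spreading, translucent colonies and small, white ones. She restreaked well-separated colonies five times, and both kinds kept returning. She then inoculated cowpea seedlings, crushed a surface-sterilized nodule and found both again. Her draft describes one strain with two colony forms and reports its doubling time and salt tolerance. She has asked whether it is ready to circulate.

The claim of one strain is premature. Restreaking establishes purity only if a colony starts from one cell, and two tightly associated bacteria can found a colony together round after round. They can also occupy the same nodule, even when only one can nodulate. A mixture would explain everything she saw.

She should suspend one colony in buffer with sodium deoxycholate and vortex it at maximum speed for five minutes before dilution plating. As the concentration is not established, she needs a dilute series and a detergent-free control to find a level that both types survive. Killing one would look just like success.

After at least a week of incubation, she should pick several colonies of each kind and check that each line keeps one appearance and a reproducible BOX-PCR fingerprint. She should then sequence their 16S rRNA genes and test them separately on cowpea beside uninoculated plants.

Stable, genetically distinct lines are separate strains, each needing new growth and salt measurements. Genetically matched lines that regenerate both forms would support dimorphism. For now, the draft should say "two colony types, purity unresolved."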